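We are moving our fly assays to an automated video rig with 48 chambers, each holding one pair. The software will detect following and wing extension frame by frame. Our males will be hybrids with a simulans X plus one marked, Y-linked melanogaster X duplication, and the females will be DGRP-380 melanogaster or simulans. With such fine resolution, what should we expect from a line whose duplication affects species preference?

Both of your targets are pure-species females, and that matters more than the camera's resolution. Expect essentially no courtship of DGRP-380, even from a shifted line. These males can change their preference and still reject melanogaster females, leaving the software nothing to detect. Also expect carriers to court simulans females, on average, less than half as often as duplication-free hybrids, so that drop will not identify your line.

Devote the first recordings to duplication-free males and several carrier lines. Offer LHM melanogaster, simulans, or F1 females from LHM × simulans Lhr, all on the same days. Appreciable courtship of LHM means you can use those females. No courtship of either LHM or F1 females settles nothing, so add lines.

If LHM females are ignored and F1 females are sometimes courted, check that whole-melanogaster-X hybrids favor F1 over simulans females and duplication-free hybrids do the reverse. Then load the rig with those two targets. Compare the fractions courting within each line, correct for multiple tests, and follow up any F1-favoring line with independent, overlapping duplications.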